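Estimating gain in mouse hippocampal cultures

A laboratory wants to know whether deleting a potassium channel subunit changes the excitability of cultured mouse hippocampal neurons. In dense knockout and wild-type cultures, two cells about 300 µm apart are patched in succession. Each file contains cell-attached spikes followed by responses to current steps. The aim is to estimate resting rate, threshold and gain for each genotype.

Allow 10 minutes, and no fewer than 5, between the most recent seal and any measurement. The rule follows from how the data arise.

Every recording begins with fluid and glass pushing on a membrane. This can open mechanosensitive channels and send a calcium wave through neighboring cells, apparently by gap junctions. We can therefore write evoked firing as

F(t) = F₀ × [1 + R × a(t)],

where F₀ is undisturbed firing, R is 1 for responders and 0 otherwise, and t is time since the latest approach. Expect a(t) to be around a quarter at one or two minutes and negligible by 5-10 minutes.

Bath solution in the pipette cannot force R to zero, since the trigger is mechanical. Input resistance cannot reveal a(t), since it does not change. Measuring immediately thus leaves an unknown excess, whereas waiting makes F approach F₀. Each step follows from a term.

1. To obtain F₀, measure the first cell's threshold and firing curve after it recovers from its own seal and before the next pipette descends.
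2. To weaken the stimulus, use just enough pressure to keep the tip clean.
3. To estimate R, record voltage during the approach. Look for a depolarization lasting tens of seconds, spiking or not, after about 300 µm ÷ 50 µm/s = 6 seconds.
4. To define t, release pressure, seal and note the time. Reset it after every later approach, including failures.
5. To let a(t) decay, wait the full interval, equally for both genotypes, and exclude it from the baseline.
6. Record spontaneous firing, and finish with current steps.

These rough values apply to dense rat cortical cultures at room temperature. Extending them to mouse cells, or to the sealed cell's spontaneous rate, is an assumption. Test it with pilot steps at about 2, 5 and 10 minutes, treating responders separately because averaging over R dilutes the excess. Adopt the delay at which threshold and gain match each cell's baseline and cell-attached counts per minute are stable.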